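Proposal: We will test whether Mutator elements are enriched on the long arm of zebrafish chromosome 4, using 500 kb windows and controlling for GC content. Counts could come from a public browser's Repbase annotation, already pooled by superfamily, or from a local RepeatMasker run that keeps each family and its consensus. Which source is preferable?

Review: Both routes define the thing being counted by a catalogue's say-so. When a catalogue entry is misfiled, all its matches move into the wrong category together, and pooling hides which entry was responsible.

Repbase's zebrafish Mutator entries have no transposase evidence behind them. You could therefore find a real enrichment of some repeat and wrongly attribute it to Mutator.

Choose the local run, since it lets you test labels that may be wrong, although rerunning alone corrects nothing. Before filling any windows, translate each consensus in six frames and align it against trusted Mutator catalytic domains, requiring the DDE residues and their flanking blocks. Inverted repeats or a zinc finger will not suffice. Analyse only passing families as Mutator. If there are none, state "none confirmed" and present the hits as repeats of unconfirmed superfamily.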